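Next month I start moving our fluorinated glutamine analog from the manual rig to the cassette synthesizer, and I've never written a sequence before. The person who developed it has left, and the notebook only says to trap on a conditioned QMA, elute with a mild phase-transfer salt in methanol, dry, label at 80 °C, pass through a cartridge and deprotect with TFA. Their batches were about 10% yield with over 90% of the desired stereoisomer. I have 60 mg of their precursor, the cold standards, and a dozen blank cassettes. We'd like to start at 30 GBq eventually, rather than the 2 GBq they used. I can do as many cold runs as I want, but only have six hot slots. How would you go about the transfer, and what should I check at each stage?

I'd reproduce the chemistry at 2 GBq before scaling, watching base and heat closely because both erode stereochemical purity.

First, check the precursor by NMR and LC-MS, establish chiral HPLC with your standards, and freeze 5 mg portions. Compare the notebook with the standard 4-fluoroglutamine procedure. Reasonable starting conditions are a bicarbonate-conditioned QMA, eluted with 8 mg of 18-crown-6 and 1.5 mg of potassium bicarbonate in 1 mL of methanol plus 0.2 mL of water. Dry thoroughly with acetonitrile, then label in it at 80 °C for 10 to 15 minutes. Dilute with water, trap on HLB, wash, elute with ethanol and evaporate. Deprotect with TFA and anisole at 60 °C for 5 minutes, evaporate, buffer and purify.

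If their salt was tetrabutylammonium tosylate, rinse a 46 mg carbonate QMA with 2 mL of water only. Neutral salts displace base from the resin, and bicarbonate conditioning can increase it. Aqueous eluate pH is a rough cold check.

Adapt a vendor sequence, reusing two cassettes for cold runs. Weigh transfers, confirm dryness and TFA compatibility, then rehearse once with precursor.

Use hot slot one for labeling alone, two for the full process, three for corrections, four for 10 GBq, and the last two for 30 GBq. Count every cartridge and waste vial, and check stereochemical purity.

If epimerization rises, reduce base or try 70 °C. If it persists, protecting groups probably matter more than eluent. N-trityl with a tert-butyl ester should shield the alpha proton better than N-Boc, but needs testing on your compound. If purity falls only at scale, suspect radiolysis, dilute promptly and add ascorbate. Test stability, pH, residual solvents and phase-transfer agent, and order more precursor now for validation.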